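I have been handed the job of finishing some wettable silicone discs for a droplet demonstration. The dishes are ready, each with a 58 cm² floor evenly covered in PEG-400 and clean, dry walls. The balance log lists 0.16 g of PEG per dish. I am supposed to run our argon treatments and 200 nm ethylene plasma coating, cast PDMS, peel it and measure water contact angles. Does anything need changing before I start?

I should run the dishes as they are. This transfer goes wrong when the PEG is deeper than about 50 μm, probably because the wrinkled skin cannot rest on the floor and breaks under the silicone. My logged mass gives 10,000 × 0.16/(1.123 × 58), or about 25 μm, which is comfortably within the working range of 20–30 μm. There is nothing to gain by draining any off. I will apply the plasma, look for the usual closed, matte surface, then cast, cure, peel, rinse and measure several spots.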